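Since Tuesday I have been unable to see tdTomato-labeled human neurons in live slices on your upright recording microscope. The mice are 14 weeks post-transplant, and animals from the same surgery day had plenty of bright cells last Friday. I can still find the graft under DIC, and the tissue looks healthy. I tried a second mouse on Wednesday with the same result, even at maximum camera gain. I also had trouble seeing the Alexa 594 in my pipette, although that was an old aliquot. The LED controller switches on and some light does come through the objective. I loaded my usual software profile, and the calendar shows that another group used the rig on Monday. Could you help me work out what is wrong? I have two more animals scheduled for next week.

Most likely the light path was changed on Monday. Losing both tdTomato and Alexa 594 points to the rig, and your profile won't reset manual parts.

Put a red fluorescent slide or fresh dye under the objective and check these in order:

- Confirm that the red filter cube is seated and the matching LED selected. Excitation should look green or yellow on paper.
- Pull out the DIC analyzer and any infrared filter before the camera, which could pass DIC while blocking red emission.
- Check the camera port, neutral density filters, diaphragms and light guide.

Fluorescence visible through the eyepieces but not on screen puts the fault in the camera path. Ask Monday's group what they swapped, and confirm signal in a known positive section before using another mouse. Failing that, borrow a cube or book another rig.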